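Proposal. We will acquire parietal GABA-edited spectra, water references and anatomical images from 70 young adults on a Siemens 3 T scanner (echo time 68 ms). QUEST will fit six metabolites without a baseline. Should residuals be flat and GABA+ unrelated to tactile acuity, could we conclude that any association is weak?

Review. Not yet, because the model's structure is dictated in advance. Whatever is wrong with that structure gets paid for by the adjustable quantities. Freezing a cell family tree and refitting its dates can likewise inflate growth rates, possibly because misplaced cells cannot move.

Here the basis lacks macromolecules and the neighbouring 3.2 ppm feature. GABA probably broadens over both, inflating estimates and blurring individual differences, so you could miss a real association.

Please judge fits by what GABA covers, however flat the residual. Overlay the mean data and components, and distrust any reaching across 3.2 ppm. Refit with a stiff baseline and a two-proton Gaussian at 3.0 ppm, 14 Hz wide, summed with GABA. Recheck broadening, then compare how each method's water-referenced estimates, without tissue correction, follow grey matter fraction.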